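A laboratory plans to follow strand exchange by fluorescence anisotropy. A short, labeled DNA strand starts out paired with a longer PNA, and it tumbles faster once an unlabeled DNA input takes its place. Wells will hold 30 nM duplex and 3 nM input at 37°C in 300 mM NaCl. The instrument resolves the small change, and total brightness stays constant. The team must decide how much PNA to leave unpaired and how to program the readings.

Anisotropy at constant brightness is a weighted average of bound and free strands, so its change is proportional to the DNA released. With duplex concentration R nearly constant, input I obeys dI/dt = −kRI. Integration gives r(t) = r∞ + (r₀ − r∞)exp(−kRt), and 90% of the change takes t90 ≈ 2.3/(kR).

Everything therefore depends on k. All-DNA experience suggests 10⁶ M⁻¹s⁻¹ with six unpaired bases, implying about 80 seconds. PNA's tight binding seems to promise at least that speed, but the invader must also break tight PNA–DNA pairs. Exchange is much slower, gains up to about twofold per unpaired base through ten, and even there only approaches 10⁵ M⁻¹s⁻¹.

Leave ten bases unpaired. At 30 nM, t90 is then about 13 minutes at best, or 43 minutes allowing for 3 × 10⁴ M⁻¹s⁻¹. Read every 30 seconds for two hours, and establish r∞ independently, since a slow decline can look finished.

These estimates come from a narrow range of sequences, and an attached dye may shift them. Fit the decay, divide its observed rate by R, and reschedule accordingly.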